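Plant breeders reasonably expect primers verified on wild-type DNA to stay specific. In a polyploid, however, once both target copies carry an insertion, the primers can amplify a sister locus. Its product has the normal length, so plants with two insertions are scored as having one.

Chemists place similar trust in retention time. In engineered leaves, the enzyme HMGR boosts a native compound that emerges from a gas chromatograph almost together with the desired taxadiene, and gets counted as product. Each assay accepts a substitute because it matches on the property measured.

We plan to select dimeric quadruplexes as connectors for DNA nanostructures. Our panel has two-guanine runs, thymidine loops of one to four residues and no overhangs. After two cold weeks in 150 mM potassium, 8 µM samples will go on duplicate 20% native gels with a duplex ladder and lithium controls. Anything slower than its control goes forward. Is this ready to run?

This selection also rests on one property, so anything matching it will pass, on both duplicates. The slow band is our normal-length product, and the substitute is a one-stranded chair with anticlockwise loops. Its topology alone carries it behind unfolded DNA, among the multimers, so we could select connectors that join nothing. Because monomer and dimer share a sequence and interconvert, identification must depend on structure and concentration. Add these steps before accepting a slow candidate.

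1. Look for melting hysteresis near 8 µM, at 295 nm and 0.2°C per minute.
2. Check that imino peaks fall mostly below 11.7 ppm. Two-tetrad monomers have several above 12.0.
3. Confirm that some survive overnight in D2O.
4. Dilute DNA and potassium tenfold, separately. Peaks that gain ground are monomers, which may dominate at 8 µM despite multimers at 400 µM.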